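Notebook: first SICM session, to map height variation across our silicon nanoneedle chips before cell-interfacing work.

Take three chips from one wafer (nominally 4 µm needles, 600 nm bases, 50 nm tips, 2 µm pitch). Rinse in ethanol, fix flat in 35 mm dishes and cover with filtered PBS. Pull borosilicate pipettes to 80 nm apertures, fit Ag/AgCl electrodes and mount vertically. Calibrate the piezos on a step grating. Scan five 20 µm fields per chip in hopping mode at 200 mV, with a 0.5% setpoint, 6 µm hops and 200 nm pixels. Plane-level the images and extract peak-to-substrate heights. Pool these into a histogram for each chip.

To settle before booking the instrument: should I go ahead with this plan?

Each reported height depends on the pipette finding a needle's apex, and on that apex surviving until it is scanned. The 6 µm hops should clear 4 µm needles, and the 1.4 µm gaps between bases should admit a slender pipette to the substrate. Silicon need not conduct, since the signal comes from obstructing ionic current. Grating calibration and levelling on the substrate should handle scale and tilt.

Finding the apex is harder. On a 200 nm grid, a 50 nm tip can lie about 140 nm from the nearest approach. Most approaches to a needle will therefore meet its side, so what would stop the pipette there? The wall is about four degrees from vertical and barely obstructs a downward-facing aperture. Even the apex is narrower than the 80 nm opening, so ions can flow around it. The current may stay above the setpoint almost down to the substrate, leaving a nearly flat image of an intact array. Smaller pixels would not cure this, because the weak signal comes from the wall's orientation to the pipette.

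The plan needs two changes. First, tilt the pipette and its hopping axis to roughly 33° above the substrate, raise the hops to at least 8 µm, and rotate the data into substrate coordinates before measuring. Second, check one chip's angled scans against SEM before building histograms. Shadows will be about 6 µm long, exceeding the pitch, so that check should include whether enough exposed floor remains to reference the heights.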